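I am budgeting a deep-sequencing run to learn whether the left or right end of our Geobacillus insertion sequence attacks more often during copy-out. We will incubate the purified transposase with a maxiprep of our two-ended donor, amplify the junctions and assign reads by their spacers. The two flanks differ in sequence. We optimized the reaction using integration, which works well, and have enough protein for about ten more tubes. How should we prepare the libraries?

First secure real junctions, or you may sequence only PCR artifacts. Maxiprep DNA is mainly supercoiled. That can suit an integration target while leaving end joining undetectable on a donor, so your optimization may mislead you.

1. Linearize the donor at one backbone site before adding transposase, sparing both ends and flanks.
2. Spend your first tubes on linear donor, equal supercoiled donor, a one-ended linear control and a protein-free control. Use submicromolar enzyme and take timed samples. Topology takes priority over temperature.
3. After stopping, cut the supercoiled sample as well to equalize amplification.
4. Run outward-facing PCR. Expect both primer-to-end distances plus a spacer of perhaps 6–8 bp.
5. Verify junctions among a few dozen clones before paying for libraries.
6. Count only reads with both ends and a flank-matched spacer. A left-flank spacer means the right end attacked the left, and vice versa.

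The preference for linear donor rests on little evidence, so let your own comparison choose the substrate. Report any end bias as applying to that substrate in vitro.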